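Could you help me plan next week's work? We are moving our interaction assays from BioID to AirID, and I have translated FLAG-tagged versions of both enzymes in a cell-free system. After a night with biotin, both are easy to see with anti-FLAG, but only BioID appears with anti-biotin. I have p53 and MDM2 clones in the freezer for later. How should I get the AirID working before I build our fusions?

It may be working already. BioID labels itself, whereas unfused AirID leaves no detectable band even when active, so that comparison cannot tell you what to fix. Give it another protein to label.

1. Combine AirID with biotin, ATP and an AviTag substrate that runs well away from 35 kDa. Include a no-enzyme reaction. Substrate labelling above that control proves catalysis, though not proximity labelling, since ordinary BirA passes too.
2. Build AirID–p53 and mix it with MDM2 for one hour at 26 °C. Add 500 nM biotin and continue for three hours.
3. In parallel, substitute free AirID for the fusion, and a non-binding protein for MDM2. Run a no-template reaction to reveal the extract's own biotinylated proteins.
4. Read the anti-biotin blot at the size of MDM2. Adjust the time until it is clearly labelled while the controls stay near background.

The fusion itself may also become labelled, plausibly on p53. If the AviTag substrate is labelled but MDM2 is not, examine binding, fusion orientation and accessible lysines. If both fail, question the enzyme, biotin or ATP.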